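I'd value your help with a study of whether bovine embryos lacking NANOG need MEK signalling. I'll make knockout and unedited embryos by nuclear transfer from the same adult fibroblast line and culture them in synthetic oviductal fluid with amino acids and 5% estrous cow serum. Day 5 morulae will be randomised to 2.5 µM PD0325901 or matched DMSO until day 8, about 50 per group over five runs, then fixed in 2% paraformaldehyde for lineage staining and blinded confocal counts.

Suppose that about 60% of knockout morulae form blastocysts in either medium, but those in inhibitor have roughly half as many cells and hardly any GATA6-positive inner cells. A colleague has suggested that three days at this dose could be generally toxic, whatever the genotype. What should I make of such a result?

Following the drug first, I can see some binding to serum proteins or passing into any oil overlay. Both would lower exposure, so neither would create this phenotype. PD0325901 is a selective MEK inhibitor, and 2.5 µM is within the range used for bovine embryos, which generally tolerate it and retain some hypoblast cells.

Next I follow the embryos. About 60% reach blastocyst in either medium, so I am not obviously counting a more heavily selected set of survivors in one arm. Unchanged cavitation also argues against gross poisoning, although it cannot exclude slower growth. For general toxicity to explain the result, it would have to roughly halve cell numbers and nearly eliminate GATA6-positive inner cells in unedited embryos too. That seems unlikely at this dose, and the design already tests it with the same donor line, medium and solvent.

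Then I follow the cells. The missing GATA6-positive cells could have failed to divide, died or switched off the marker, and a day 8 count cannot distinguish these fates. Since trophectoderm makes up most of a blastocyst, halving the total probably involves that lineage too. Fixation and staining are shared between arms, and smaller embryos are if anything easier to image, so I see no likely loss at the counting step.

I would read this as evidence that NANOG-deficient embryos need MEK signalling for normal growth and for forming or maintaining GATA6-positive inner cells, though not for cavitation. I would answer the colleague by comparing the inhibitor's effect between genotypes. I expect the unedited embryos to be much less affected, which would rule out general toxicity as the explanation and show that NANOG loss increases MEK dependence. Only a similar collapse in those embryos would call for a lower dose or a second inhibitor.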